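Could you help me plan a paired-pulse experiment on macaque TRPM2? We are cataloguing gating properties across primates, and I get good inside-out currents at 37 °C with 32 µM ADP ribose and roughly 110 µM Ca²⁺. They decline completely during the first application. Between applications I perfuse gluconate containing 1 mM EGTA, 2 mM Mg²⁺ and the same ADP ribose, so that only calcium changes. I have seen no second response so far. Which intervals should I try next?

Replace the solution between pulses with one containing 10 mM CDTA, no Mg²⁺ and no ADP ribose. This matters more than the interval. EGTA leaves Ca²⁺ around the nanomolar level, where inactivated human TRPM2 appears unable to shed it, whereas low picomolar levels allow some current to return. Your Mg²⁺ would compete for CDTA, and your ADP ribose reinforces the Ca²⁺-bound inactivated state.

Use a base of 140 mM Na-gluconate and 10 mM PIPES, titrated to pH 7.1 with NaOH. Add 10 µM dioctanoyl-PIP₂ and 200 µM AMP to every bath, and put 1 mM EGTA in the pipette. Try waits from ten seconds to several minutes. Keep probes sparse and just 1–2 s long, because each reinactivates what you have regained. Fit the normalized peaks against summed wash time, and give the plateau alongside the time constant.

I am extrapolating from qualitative human observations, so test this in your channel. Give one patch equal periods in EGTA and then CDTA, both free of Mg²⁺ and nucleotide agonist. If EGTA now suffices, you don't need CDTA.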